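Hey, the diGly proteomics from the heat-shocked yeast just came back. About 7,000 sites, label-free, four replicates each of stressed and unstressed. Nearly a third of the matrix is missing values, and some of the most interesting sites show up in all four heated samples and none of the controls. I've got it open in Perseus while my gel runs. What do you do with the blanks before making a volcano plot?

I'd filter first, impute what remains with low values, and report the on/off sites separately as well. Four out of four against none is good evidence of induction, but any fold change and p-value for those sites depend on the numbers you fill in.

Remove reverse hits and contaminants, keep localisation probabilities above 0.75, and log2 transform so zeros become NaN. Annotate your two groups, then filter for at least three valid values in at least one group. Requiring them in both would discard your best sites.

Check counts and histograms per sample before normalising, since one poor run can account for many blanks. Median subtraction is usual, but heat shock raises ubiquitination globally. If all four heated samples sit higher despite equal input, centring will remove real signal and give you changes relative to that overall rise.

Next, use "Replace missing values from normal distribution" on each column, with the default width of 0.3 and downshift of 1.8. The imputed values should form a shoulder at the low end of the histograms. Make the volcano with a two-sample t-test, permutation FDR of 0.05 and S0 of 0.1. Repeat the imputation a few times and trust the hits that persist. If many come and go, test only the well-measured sites without imputation, or use proDA in R, which models the missingness directly.

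Before imputing, save the valid value counts per group so you can colour the on/off sites on the plot. Rank them by heated intensity, since a strong signal missing from every control is more convincing than one near the detection limit. For your favourites, check for direct MS/MS identifications and compare with total protein levels if you have them, because heat-induced proteins can gain diGly signal simply by becoming more abundant.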